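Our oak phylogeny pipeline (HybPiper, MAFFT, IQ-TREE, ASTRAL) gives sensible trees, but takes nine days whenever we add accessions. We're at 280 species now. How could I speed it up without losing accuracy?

The biggest saving is usually to stop recomputing old samples. Check the stage timings in your logs, then tackle the slowest.

1. Keep existing HybPiper assemblies and run only new accessions, using DIAMOND instead of BLASTX for protein targets.
2. Add sequences to saved, untrimmed alignments with MAFFT --add, or --addfragments for partial sequences.
3. Run IQ-TREE as a job array with one or two threads per locus, since short alignments parallelize poorly.
4. Reuse each locus's substitution model, and replace standard bootstraps with 1,000 ultrafast replicates.
5. Switch to multithreaded ASTRAL-IV or weighted ASTRAL from the ASTER package.

Snakemake or Nextflow can manage the caching. Validate once against your current tree, expecting some movement at weak nodes, and redo alignments and model selection before publication.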